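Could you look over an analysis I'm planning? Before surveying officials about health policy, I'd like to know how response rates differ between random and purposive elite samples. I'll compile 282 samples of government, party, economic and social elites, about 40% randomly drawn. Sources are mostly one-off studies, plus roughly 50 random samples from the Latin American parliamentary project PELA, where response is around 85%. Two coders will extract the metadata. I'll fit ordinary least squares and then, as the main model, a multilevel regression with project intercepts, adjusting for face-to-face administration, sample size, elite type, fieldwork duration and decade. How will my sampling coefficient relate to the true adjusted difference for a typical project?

Let's follow a response rate from fieldwork into the coefficient. First it needs a denominator and has to be reported. If purposive studies counted only people already willing, or selectively omitted poor rates, we would exaggerate their advantage. That would have to differ systematically by method, and nothing here establishes that it does, so having the coders record denominator definitions is a proportionate check.

Next the rate joins the pool. We have about 113 random samples, roughly 50 of them from PELA. If the others averaged, say, 45%, PELA would lift the raw random mean to about 63%. Ordinary least squares could credit sampling with whatever part of that success the covariates don't explain.

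In our main model, though, PELA's shared advantage goes largely into its project intercept. With a within-project correlation of 0.3 to 0.5, its 50 samples carry roughly the weight of two or three independent studies, beside about 63 other random samples. Shrinkage leaves a little influence, but it could dominate only if project variance were near zero, which such a distinctive project argues against.

So, coding PELA as one project and using random intercepts, we should get a multilevel coefficient close to the true adjusted difference for a typical project, within its uncertainty. The least squares estimate will probably flatter random sampling, while dropping PELA should barely move the multilevel one.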